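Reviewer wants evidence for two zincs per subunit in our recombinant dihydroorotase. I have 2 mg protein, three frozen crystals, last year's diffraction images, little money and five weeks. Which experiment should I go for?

Go for ICP-MS on the protein, or ICP-OES if that's what your chemistry department runs. It identifies the metal and gives zinc per subunit, usually for a modest fee within a couple of weeks. Book it now, and meanwhile reprocess last year's images for free to show where the metals sit.

For the ICP measurement:

- Exchange about 1 mg into metal-free buffer, such as Chelex-treated 20 mM HEPES and 100 mM NaCl, without EDTA or added zinc. Use acid-rinsed plastic and keep the matching buffer as a blank.
- Measure protein concentration after the exchange, by A280 with the calculated extinction coefficient or by amino acid analysis. This is usually the largest error, so avoid Bradford.
- Submit three portions of about 0.25 mg for nitric acid digestion. For a 40 kDa subunit with two zincs, each gives about 160 ppb in 5 mL, which is ample for ICP-MS.
- Ask for iron, manganese, cobalt and nickel too, since recombinant protein can pick these up and may keep them even if you added only zinc.

Process the images with Friedel mates separate and calculate an anomalous difference map using your model phases. Data collected near 1 Å carry useful zinc signal, and two peaks above about 5σ, roughly 3.5 Å apart, would support a binuclear site. Copper-source data will be much weaker. The map alone doesn't prove the element is zinc, since those other metals also give peaks near 1 Å and can refine acceptably as zinc. Together with about 1.7 to 2.2 zincs per subunit, though, it should satisfy the reviewer.

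Save the crystals in case the ratio is low or the metals are mixed. With free mail-in time, record a fluorescence spectrum to see which metals are present, then collect at 9.70 and 9.60 keV from one crystal, since peaks that largely vanish below the edge identify zinc at each site. This becomes the first choice if the reviewer specifically disputes the site assignments.

If ICP is unavailable, a colorimetric PAR assay on denatured protein is cheap, using zinc standards in the same denaturant, though it is less specific.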